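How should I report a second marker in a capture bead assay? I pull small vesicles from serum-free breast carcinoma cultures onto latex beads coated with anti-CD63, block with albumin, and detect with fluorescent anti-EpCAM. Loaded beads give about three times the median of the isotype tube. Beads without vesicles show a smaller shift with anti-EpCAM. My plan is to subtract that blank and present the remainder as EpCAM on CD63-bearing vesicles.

That remainder still includes any detection antibody that sticks to vesicles regardless of EpCAM. Empty beads cannot reveal this, and the isotype may be less sticky than your clone. The baseline you need is beads carrying EpCAM-negative vesicles.

1. Find cells, preferably several types, that you confirm lack EpCAM and that release CD63-bearing vesicles. Make independent serum-free preparations exactly like your test samples. Add known EpCAM-positive vesicles as a positive control.

2. Load equal amounts and check that capture is comparable, since poorly loaded negative beads would understate background. Use one filtered, titrated anti-EpCAM, with identical clone, fluorochrome and concentration throughout.

3. Keep testing each antibody on blocked, vesicle-free beads, because labs differ on whether blocking stops binding to latex. With antibody-coated beads like yours, try glycine plus IgG. Glycine plus 5% bovine serum albumin is an option for plain aldehyde sulfate beads.

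4. If empty beads still stain, try staining and washing before coupling. A starting recipe for microparticles on plain 4 µm beads is to stain about 15 µg of protein in 100 µl for 15 minutes, wash at 20,000 × g for one hour, resuspend in 1 ml, incubate with 1 µl of beads overnight at 4°C, and wash at 300 × g. Your small vesicles may pellet poorly at that speed, and a 100,000 × g wash can retain antibody aggregates, so consider size-exclusion washing. Process antibody alone identically. Neither order is proven better, and both need the negative vesicles.

5. Subtract the anti-EpCAM fluorescence of beads carrying negative vesicles from that of your test beads. Claim detection only when the difference consistently exceeds the variation among negative preparations. If they shift alike, report no specific staining, which does not prove absence.

Few markers have been checked this way on beads, so establish the background for every antibody you add. Verify a weak or important result by immunogold electron microscopy.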